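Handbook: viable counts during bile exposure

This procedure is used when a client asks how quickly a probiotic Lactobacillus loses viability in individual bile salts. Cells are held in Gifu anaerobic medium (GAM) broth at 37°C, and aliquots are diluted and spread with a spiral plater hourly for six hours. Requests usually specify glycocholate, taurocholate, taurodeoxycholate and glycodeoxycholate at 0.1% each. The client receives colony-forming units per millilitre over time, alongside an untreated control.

1. **Prepare glycodeoxycholate at 0.05%, and tell the client.** At 0.1%, GAM cultures can start out fluid and set during incubation. Counts depend on representative aliquots just as OD600 does, so plating offers no escape.
2. **Make up the remaining salts at 0.1%.** They can be sampled at this strength. Taurodeoxycholate needs no reduction merely because it is also a deoxycholate conjugate.
3. **Trial the strain and medium lot for six hours.** Tip and pipette seeded and unseeded tubes every hour, because support for these limits is slight and the mechanism is unknown.
4. **Void counts from any thickened tube, and repeat with less bile salt.** The sampling error cannot be estimated afterwards.
5. **Report 100 × count at each hour / starting count, with the dose and control curve.** Unequal doses do not compare potency directly, so include all four salts at about 1 mM if that is wanted.
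6. **Offer MRS agar when 0.1% glycodeoxycholate is mandatory.** Five anaerobic days on about 0.1–0.75% gives a minimum inhibitory concentration without liquid sampling, though no killing rate.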